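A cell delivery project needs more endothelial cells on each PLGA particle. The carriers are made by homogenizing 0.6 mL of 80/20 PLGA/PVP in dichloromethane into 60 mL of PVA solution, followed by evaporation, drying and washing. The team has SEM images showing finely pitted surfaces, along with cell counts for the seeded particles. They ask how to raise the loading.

**What probably limits loading?** Larger pores carry more cells, and their 1% oil-to-water ratio keeps pores submicron.

**What should change first?** They should use 1.2 mL of oil, giving 2%. Pore size peaks around 2–2.5%, somewhat above dichloromethane saturation, and collapses from 3%. Keeping the bath unsaturated therefore undershoots.

**How should they confirm and extend the gain?** Because evidence for this window is limited, they should image batches at 1.5%, 2%, 2.5% and 3%, then increase PVP at the best ratio and recount cells per particle.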